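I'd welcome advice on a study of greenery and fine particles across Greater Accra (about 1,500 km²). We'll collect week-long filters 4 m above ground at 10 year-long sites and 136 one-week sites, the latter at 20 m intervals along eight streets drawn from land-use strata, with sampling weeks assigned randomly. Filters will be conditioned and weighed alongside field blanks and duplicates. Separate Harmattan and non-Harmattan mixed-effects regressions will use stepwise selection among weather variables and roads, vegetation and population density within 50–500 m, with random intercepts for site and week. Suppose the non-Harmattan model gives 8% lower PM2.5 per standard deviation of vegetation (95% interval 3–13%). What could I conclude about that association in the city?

Land-use regression was developed around monitors scattered across a city, far enough apart for each to contribute fairly distinct surroundings and largely independent errors. Your short-term sites have a different structure. With about 17 per street at 20 m spacing, each transect spans only about 320 m. Neighbouring 500 m buffers overlap by roughly 97%, and even 50 m buffers overlap by about three-quarters. Much of the vegetation contrast will therefore come from eight streets and ten long-term sites, which is closer to 18 independent locations than 146.

Sites along a street will also share influences that your predictors miss, such as cooking smoke, refuse burning and local dust. A site intercept handles repeat measurements at one position but treats its neighbours as independent. Randomising weeks protects against confounding by time, but leaves persistent street effects intact.

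It would take little correlation to matter. Your interval would reach zero if its standard error grew about 1.5-fold. For a predictor varying mainly between streets, a within-street residual correlation of roughly 0.1 would do that. A plausible correlation of 0.3–0.5 would inflate the transect-based standard error roughly 2.4–3-fold. The year-long sites and within-street vegetation contrasts would soften this, but probably not enough. Stepwise selection among buffers adds further optimism by favouring whichever radius happens to fit these few neighbourhoods.

You could conclude that greener sampled locations tended to have lower non-Harmattan PM2.5, but the 3–13% interval would not establish a citywide association, and a properly calculated interval would probably include zero. Before sampling, I would spread the one-week sites over many more independently selected streets within your strata. If the layout is fixed, prespecify the vegetation buffer, add a street effect or spatial covariance with small-sample inference, separate within-street from between-street associations, and check the estimate by leaving out whole streets.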